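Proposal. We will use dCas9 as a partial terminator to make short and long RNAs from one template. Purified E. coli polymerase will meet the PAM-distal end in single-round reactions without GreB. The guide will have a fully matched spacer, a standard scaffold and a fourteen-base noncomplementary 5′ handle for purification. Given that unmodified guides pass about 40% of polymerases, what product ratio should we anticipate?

Review. Your estimate is borrowed from a strand paired right to its tip, but yours trails off unpaired on the side where it will be pried away. That probably lowers the barrier to starting separation. The handle should thus help polymerase evict the guide, giving more long RNA than the two-to-three ratio of long to short that 40% implies. You could easily misread the excess as incomplete dCas9 binding.

Please state that an unpaired 5′ extension weakens PAM-distal blocking, even at saturating occupancy. The evidence is too sparse to predict how much fourteen bases will do, so measure the ratio with and without the handle at equal chase times. If you need about 40%, omit the handle. If you want mostly short RNA, replace it with a six- or seven-base inverted repeat that bridges the bubble by pairing with the displaced DNA strand.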